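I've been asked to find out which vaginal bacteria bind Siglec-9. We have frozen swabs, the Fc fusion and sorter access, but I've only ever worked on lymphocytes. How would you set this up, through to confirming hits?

I'd sort Siglec-9-positive bacteria, identify them by 16S sequencing, then confirm binding on isolates. Practise first on sialylated group B Streptococcus, a known binder.

- Elute swabs into filtered PBS with 1% BSA, strain at 40 µm and pellet at 8,000 g for five minutes. Reserve some for input sequencing and culture.
- Precomplex the fusion (start at 5 µg/ml) with fluorescent anti-Fc, or label it directly if the Fc is human, since vaginal bacteria carry host IgG. Stain about ten million cells for 45 minutes on ice, wash and add a SYTO dye.
- Set gates against matched Fc or, ideally, an Arg120 binding mutant, because some bacteria bind Fc itself.
- Use log scatter, trigger on SYTO and run dilute to limit coincidence. Agree containment with the facility, then aim for 100,000 events per fraction.
- Sequence positive, negative and input fractions, plus sheath and extraction blanks. Prioritise taxa enriched across donors.
- Keep a second, unscored list of taxa undetected in input but recurring in positive fractions, since sorting can reveal rare binders. Test those scarce in blanks and negative fractions, even apparent skin contaminants, though binding won't prove vaginal origin.

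Culture candidates anaerobically on Columbia blood agar and MRS, adding aerobic plates where needed, then stain several isolates each. Loss of binding with sialidase and the mutant supports sialic acid recognition, while persistent binding above the Fc control suggests another ligand.

Check how the swabs were frozen. Without cryoprotectant, you may need fresh swabs or collection strains for confirmation. Sialidases in bacterial vaginosis samples can also strip ligands, so interpret those negatives cautiously.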